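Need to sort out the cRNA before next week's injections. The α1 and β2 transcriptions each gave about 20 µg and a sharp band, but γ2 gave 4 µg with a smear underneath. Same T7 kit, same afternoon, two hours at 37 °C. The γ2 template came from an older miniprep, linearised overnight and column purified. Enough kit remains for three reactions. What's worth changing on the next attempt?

Change the template, since RNase carried over from the old miniprep is the likeliest cause.

1. Digest 5 to 10 µg of plasmid, preferably freshly prepared, for two hours. Use an enzyme leaving blunt ends or 5′ overhangs, and confirm one sharp band.

2. Treat with proteinase K (100 to 200 µg/ml, 0.5% SDS, 50 °C, 30 minutes), extract with phenol/chloroform and ethanol precipitate, because columns can leave RNase behind.

3. Run just one reaction with 1 µg of template and RNase inhibitor, and heat-denature the gel sample.

If it still smears, incubate some good α1 cRNA with the template for an hour at 37 °C. Degradation means RNase remains, so clean it again. Intact RNA suggests premature termination, so try your second reaction at 30 °C. Even a few intact micrograms will cover your injections.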